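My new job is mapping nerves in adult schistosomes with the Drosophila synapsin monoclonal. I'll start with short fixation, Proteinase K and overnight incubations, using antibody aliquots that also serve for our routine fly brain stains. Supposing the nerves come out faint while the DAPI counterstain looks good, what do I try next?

Dead antibody is the obvious suspect, but the fly brains would reveal that. I'm more interested in the step that breaches the surface, since gaining entry can cost me the binding sites. EDTA, meant to help a probe reach bacterial walls, makes some species go dark, possibly by peeling off the layer it binds.

Proteinase K could be my EDTA, making well-innervated tissue look sparse. In cercariae it impairs synapsin staining, probably through epitope digestion, and often removes neural tubulin signal while sparing flame cells. For adults, that's only a suspicion.

So I won't increase digestion. I'll try the cercarial method of 2 hours in 4% formaldehyde, then 20 minutes in 1% SDS in PBS, without protease. Since it isn't established for adults, I'll digest some identically fixed worms and compare superficial and deep nerves separately. If the enzyme is responsible, undigested worms should show nerves that the others lack.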